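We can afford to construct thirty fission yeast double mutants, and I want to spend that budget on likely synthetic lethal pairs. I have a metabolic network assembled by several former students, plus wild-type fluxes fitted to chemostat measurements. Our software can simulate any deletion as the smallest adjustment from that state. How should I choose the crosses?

Most people would rank pairs using minimal flux adjustment, or MOMA. However, its penalties depend on how each student scaled the reaction coefficients, so equivalent networks can nominate very different crosses.

Build your shortlist from metabolite turnover, which is unaffected by scaling. With reversible reactions split into nonnegative directions, calculate tₘ = Σᵢ max(Sₘᵢ, 0)vᵢ from coefficients S and fluxes v. For every single and double deletion, minimize Σₘ|tₘ − tₘ(wild type)| over internal metabolites, within bounds and at steady state. Choose pairs where both singles grow but the double cannot, expecting false leads and many missed interactions.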